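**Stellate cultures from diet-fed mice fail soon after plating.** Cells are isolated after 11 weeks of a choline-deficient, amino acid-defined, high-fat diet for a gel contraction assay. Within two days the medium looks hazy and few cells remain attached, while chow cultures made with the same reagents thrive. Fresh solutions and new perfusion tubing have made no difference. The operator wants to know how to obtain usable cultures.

Suspect bacteria arriving inside the liver, probably from the intestine. Replacing equipment cannot eliminate that source. Leave the EGTA perfusion unchanged, but make every subsequent buffer with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin, including those for controls. Maintain antibiotics after plating and check daily for surviving bacteria. To investigate the source, compare diet and chow livers by 16S qPCR.

Do not discard large, green-autofluorescent cells with distinct droplets as debris. They are easily damaged and seem to be stellate cells, which can remain droplet-rich during fibrosis.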